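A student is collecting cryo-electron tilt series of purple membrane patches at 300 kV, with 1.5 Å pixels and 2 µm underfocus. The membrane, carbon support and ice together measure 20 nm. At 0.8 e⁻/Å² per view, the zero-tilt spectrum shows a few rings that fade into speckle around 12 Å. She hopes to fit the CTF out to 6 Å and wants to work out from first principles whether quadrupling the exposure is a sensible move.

A ring can be fitted only if it survives summation through the specimen and then stands above the noise. We can take these conditions in turn.

1. Start with one layer. Ignoring spherical aberration and amplitude contrast, its power at spatial frequency k and defocus z is proportional to sin²(πλzk²), which equals [1 − cos(2πλzk²)]/2. The cosine produces the rings. At 300 kV, the wavelength λ is 0.0197 Å.

2. Add the layers. If they scatter independently across a depth t, averaging the cosine over that depth scales it by E = sin(πλtk²)/(πλtk²). Dose appears nowhere in this factor.

3. Recall when that matters. For a 200 nm FIB lamella, E falls to zero near 6.3 Å. This is a likely reason that lamella fits track thickness, and that longer exposures there yield higher scores with little change in fitted resolution.

4. Insert the student's value. Her whole specimen has t = 200 Å. At k = 1/6 Å⁻¹, the argument is 0.34 and E is 0.98. Depth removes almost nothing at her target, so she can proceed with ordinary counting statistics.

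5. Account for noise. With N electrons per unit area, structural power in the raw counts grows as N², while shot-noise power grows as N. Their ratio therefore grows as N. Moving from 0.8 to 3.2 e⁻/Å² makes the rings roughly four times stronger against the background, provided that motion and damage stay small.

6. Budget the exposure. A ±60° series in 3° steps has 120/3 + 1 = 41 views, so 3.2 e⁻/Å² each totals about 130 e⁻/Å².

7. Test it on a fresh patch. She should keep the defocus unchanged, correct the frames for motion, and check the fitted resolution as well as the score.

Quadrupling the exposure is sensible. The calculation cannot promise 6 Å, because detector response and residual movement also weaken the outer rings.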